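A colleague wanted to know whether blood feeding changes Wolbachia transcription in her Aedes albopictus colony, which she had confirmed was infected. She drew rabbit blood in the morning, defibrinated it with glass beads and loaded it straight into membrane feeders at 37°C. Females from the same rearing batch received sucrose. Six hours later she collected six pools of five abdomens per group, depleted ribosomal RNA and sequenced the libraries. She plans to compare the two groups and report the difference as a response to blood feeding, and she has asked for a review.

Her comparison is sound, and she should go ahead.

Artificial meals can mislead when their serum or plasma has been heat-inactivated, usually at 56°C for 30 minutes. Heating disables complement and alters other components that would otherwise stay active in the midgut for hours. It can change mosquito gene expression and hide a Wolbachia response, so a claim about blood based on a heated meal needs a matched unheated group.

Her blood went from the rabbit to the feeder the same morning, and it was warmed only to body temperature. Defibrination also spared her from using EDTA, which inhibits complement. Her fed group is already the unheated group, and adding a heated one would answer a question she has not asked.

For each pool, she should divide Wolbachia reads by host-mapped reads and multiply by one million, then estimate blood versus sucrose with a confidence interval. RT-qPCR of groEL against a stable host reference can verify the result, and DNA qPCR can distinguish more bacteria from more transcription. Her conclusion should specify fresh defibrinated rabbit blood at six hours.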